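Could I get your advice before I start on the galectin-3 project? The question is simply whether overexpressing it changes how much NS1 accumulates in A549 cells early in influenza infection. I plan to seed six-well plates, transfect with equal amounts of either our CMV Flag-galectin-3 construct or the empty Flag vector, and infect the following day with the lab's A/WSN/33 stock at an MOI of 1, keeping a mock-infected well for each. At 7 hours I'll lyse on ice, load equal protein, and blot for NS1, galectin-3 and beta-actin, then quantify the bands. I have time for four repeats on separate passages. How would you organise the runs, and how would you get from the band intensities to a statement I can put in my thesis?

Let's follow NS1 from the cell to the number. First we add DNA and transfection reagent, which can provoke antiviral responses and lower NS1. Both arms get the same dose, though, so to mislead us the two plasmids would have to differ substantially in that effect. With similar backbones and clean preparations, that is unlikely, and the empty vector is the right baseline.

Next, NS1 is made in infected cells, roughly 60% of the well at an MOI of 1, and only some of those carry plasmid. If 40% are transfected and their NS1 doubles, we see about 1.4-fold overall. That dilutes an effect without reversing it, so we check the Flag-positive fraction once by staining.

At seven hours, little NS1 has escaped from dying cells, but some is nuclear, so we use an SDS-containing lysis buffer to avoid discarding it in the pellet. On the gel, NS1 runs near 26 kDa, close to galectin-3. Leftover galectin-3 signal on a reprobed membrane could inflate precisely the arm we care about, so we use duplicate membranes or separate fluorescence channels. The mock lanes will confirm there is no crossover.

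The design works, and we run each passage as one complete block of four wells, using the same virus dilution, harvesting together and loading on one gel. From unsaturated images, we subtract background, divide NS1 by actin, and divide the galectin-3 value by its paired vector value. We test the four log2 ratios against zero with a two-sided t-test, then back-transform the mean and its confidence interval (mean ± 3.18 standard errors). The thesis can say, "Galectin-3-transfected A549 cultures contained X times as much NS1 as vector controls at 7 hours (95% CI Y to Z, four independent experiments)." If the interval includes 1, we report no detectable change and state those limits.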